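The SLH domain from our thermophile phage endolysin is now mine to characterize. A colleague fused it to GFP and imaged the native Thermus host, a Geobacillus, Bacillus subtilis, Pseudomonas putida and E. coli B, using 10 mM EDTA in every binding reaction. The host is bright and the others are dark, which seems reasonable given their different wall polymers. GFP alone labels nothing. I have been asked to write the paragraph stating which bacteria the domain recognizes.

It is tempting to write "host-specific," but I have not seen a single native surface. EDTA sheds lipopolysaccharide and disrupts S-layers, so it can uncover deep ligands while removing outer ones. That affects Gram-positives too. Nor can I dismiss E. coli for lacking the usual peptidoglycan-anchored polysaccharide, because an SLH domain can label intact E. coli. The four dark species are unresolved until I do the following.

1. I will grow all five to exponential phase, wash them and split each culture, especially remembering the expected negatives.
2. Both portions will get about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, and one will also get 10 mM EDTA. After one hour at 37°C, I will wash twice.
3. I will run GFP alone and a mutant with the conserved binding-motif arginine changed to alanine. The mutant must first fail to label the host, since not every change near the site abolishes binding.
4. I will use phase contrast to pick intact cells, ignoring fluorescent debris.

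Untreated cells will define the range. A species that glows only without EDTA belongs in it, with EDTA-sensitive binding. Glowing both ways fits an anchored ligand, although the ligands could differ. A brighter treated portion suggests masked or occupied sites. Only a dark pair earns "no detectable binding to this strain."

Where EDTA removes the signal, I will also pretreat cells, wash out the chelator and restore divalent cations before adding probe. Recovery would favor a cation requirement, and continued darkness would favor ligand loss.

The basis for this concern is qualitative and narrow, so I cannot predict whether any of my four will change. Lipopolysaccharide and S-layer glycans will remain proposed ligands in my paragraph. Any claim about killing needs its own assay, because an endolysin's killing range can differ from its domain's labeling range in either direction.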